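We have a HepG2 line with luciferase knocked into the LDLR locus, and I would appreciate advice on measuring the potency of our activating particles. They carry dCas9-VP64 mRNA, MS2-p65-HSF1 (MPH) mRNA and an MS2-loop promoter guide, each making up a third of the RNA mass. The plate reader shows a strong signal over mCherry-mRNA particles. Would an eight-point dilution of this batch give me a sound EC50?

It could overstate your potency. MPH in excess can induce transcription without being guided to the promoter, and every dilution of your batch has the same imbalance. The mCherry control cannot detect that contribution.

1. Reformulate the three RNAs individually. Take 0.8 : 0.00625 : 1 by mass (dCas9-VP64 : MPH : guide) as a provisional ratio. It has only narrow support, and your locus may behave differently.
2. For every 100,000 cells, give 80 ng of dCas9-VP64 mRNA and 100 ng of guide. Add MPH in serial dilutions spanning 100 to 0.1 ng, with one condition lacking it.
3. Duplicate the entire series with a scrambled guide that retains the MS2 loops. This comparison tells you whether your guide contributes at all.
4. Normalise luminescence to viable cell number and subtract scrambled from targeting values. Select the lowest MPH input that approaches the best difference while leaving scrambled wells close to untreated ones.
5. Package all three RNAs together in those proportions and run your eight points with matched scrambled particles. If that control stays low, fit the EC50 to the difference.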